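Sooty mangabey blood cells switch on interferon-alpha within two hours of meeting inactivated virus, and shut it down sooner than macaque cells do. Staining reveals only what is trapped after secretion is blocked, so a late block can make responsive cells look silent. Any short response can be mistaken for a feeble one.

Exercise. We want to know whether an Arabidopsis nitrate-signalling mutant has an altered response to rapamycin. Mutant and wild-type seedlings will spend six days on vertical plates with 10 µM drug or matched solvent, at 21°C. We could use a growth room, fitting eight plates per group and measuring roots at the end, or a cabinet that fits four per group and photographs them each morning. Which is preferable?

Solution. The first design looks only after the response may have ended, and so confuses strength with duration. Rapamycin takes the place of the virus, and the final measurement that of the late block. Days of normal growth would dilute any difference, and the mutant could be wrongly declared ordinary. Extra plates do not remove that bias.

On solid medium, wild-type inhibition at this dose can end within a day or two, perhaps because the drug precipitates. Choose the cabinet, and mark tip positions at transfer and every 24 hours. Divide each line's daily growth on rapamycin by its growth on solvent that same day. Compare the lines over one shared period while the drug still acts, probably days one and two.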